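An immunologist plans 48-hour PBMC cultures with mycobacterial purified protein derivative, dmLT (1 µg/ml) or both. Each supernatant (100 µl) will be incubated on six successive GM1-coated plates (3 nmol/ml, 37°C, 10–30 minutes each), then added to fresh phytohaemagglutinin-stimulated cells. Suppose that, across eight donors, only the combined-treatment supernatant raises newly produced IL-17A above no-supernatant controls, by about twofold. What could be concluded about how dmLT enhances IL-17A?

Compared with no-supernatant controls, the recipient cells receive secreted products, spent medium, leftover antigen and any dmLT that escaped depletion. Residual dmLT is the obvious concern, because it could enhance the phytohaemagglutinin response directly. Each sample initially contains at most about 1 pmol of dmLT, against roughly 300 pmol of GM1 offered per well, assuming 100 µl coating volumes. Only some GM1 will adsorb, but six rounds should remove most of the protein.

More decisively, the dmLT-only supernatant starts with the same dose, undergoes the same depletion and does nothing. Carryover would explain the result only if it were substantially greater in the combined sample. There is little reason for purified protein derivative to obstruct GM1 binding through six plates, so this error should cancel.

Purified protein derivative itself is not depleted, but its single-treatment supernatant is also inactive. Leftover antigen and trace dmLT could conceivably cooperate, although dmLT too scarce to enhance a strong polyclonal response is unlikely to double total output through the small antigen-specific population. Transferred IL-17A could differ between arms, but the stated endpoint is newly produced cytokine, which excludes that contribution.

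The supported conclusion is that dmLT, together with antigen stimulation, causes PBMCs to release soluble factors sufficient to enhance IL-17A production in fresh stimulated cells. Its effect is therefore likely to be at least partly indirect. The experiment does not identify the factors or their source, or exclude additional contact-dependent effects. Neutralizing IL-1 and IL-23 would be a sensible next step.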